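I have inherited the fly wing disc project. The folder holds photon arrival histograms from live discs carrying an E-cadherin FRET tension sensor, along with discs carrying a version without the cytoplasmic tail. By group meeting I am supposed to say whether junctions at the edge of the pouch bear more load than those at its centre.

An unloaded module usually gives more FRET, so I expect tailless to have the shorter donor lifetime. Yet some nuclear envelope controls in mouse embryos run backwards. That evidence is narrow, but I should check before subtracting anything.

Does tailless reach the junctions? Is its mean below the sensor's, and steady from centre to edge? Does Rho-kinase inhibition move the sensor towards it relative to vehicle? Four yeses would give me a baseline. I also want stretched discs, tested for mean and variance, and donor-only discs, which should read longest but only define zero FRET.

The fast decay in tissue is probably autofluorescence, and averaging it in could make dim junctions look relaxed. I'll fit each whole field with two exponentials, if supported, then hold the fast lifetime and instrument response fixed for individual junctions. I'll keep just the slower lifetime, trimming late background by one automatic rule.

My slide will compare edge with centre within the full-length sensor, counting each larva once.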